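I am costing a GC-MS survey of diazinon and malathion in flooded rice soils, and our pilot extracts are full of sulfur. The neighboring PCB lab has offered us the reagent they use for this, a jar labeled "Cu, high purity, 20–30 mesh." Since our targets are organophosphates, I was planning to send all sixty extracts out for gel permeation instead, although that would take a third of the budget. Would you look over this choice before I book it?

The mesh size on that jar is the deciding detail. At 20–30 mesh, you have been offered coarse granules, whereas the familiar warning about copper destroying these pesticides concerns fine powder. Properly prepared granules in the 10–40 mesh range should cost you only about 10–15% of either compound in solvent, probably because they expose less metal. You could be paying to avoid a heavy loss that would never happen.

Hold the booking and try the jar. Treat the metal with concentrated hydrochloric acid, followed by triple washes of ultrapure water, then methanol, then dichloromethane. Spoon it into the extract, about half a teaspoon each time, until it no longer tarnishes. Leave it refrigerated until morning and add more if tarnishing has continued.

Good recovery from solvent does not guarantee it from paddy soil, so spike a pilot extract in triplicate at your working level. Add internal standard afterward, subtract the native contribution, and divide the treated response ratio by the untreated one. If you keep around four-fifths or more and the sulfur peak vanishes, do the survey in house.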